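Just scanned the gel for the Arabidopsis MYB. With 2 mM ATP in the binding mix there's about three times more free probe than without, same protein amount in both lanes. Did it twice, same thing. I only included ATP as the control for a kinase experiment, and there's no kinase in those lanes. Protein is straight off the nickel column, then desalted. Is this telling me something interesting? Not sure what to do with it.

Probably not yet. At 2 mM, ATP can weaken binding by chelating Mg, acidifying the mix if the stock wasn't neutralised, or competing as a polyanion. It might also free probe by preventing protein-DNA precipitation, with little change in affinity, so check your scan, wells included. A fading shifted band fits weaker binding. An unchanged band, with less in the well or more total lane signal, suggests solubilisation.

Check the pH of the complete mix, then run these beside your original pair:

- Use 2 mM neutralised ATP with 2 mM extra MgCl2. Rescue points to chelation or free ATP's charge.
- Try 2 mM GTP. The same loss suggests a nonspecific effect.
- Try AMP-PNP. If only ATP works, suspect a co-purifying E. coli enzyme such as DnaK, and add an ion exchange or heparin step.

If an ATP-specific effect survives repurification, titrate it and use MST on spun samples to test direct binding and DNA affinity with and without ATP. Otherwise, carry on with the kinase experiment, keeping Mg-ATP identical in every lane and comparing active with kinase-dead enzyme.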